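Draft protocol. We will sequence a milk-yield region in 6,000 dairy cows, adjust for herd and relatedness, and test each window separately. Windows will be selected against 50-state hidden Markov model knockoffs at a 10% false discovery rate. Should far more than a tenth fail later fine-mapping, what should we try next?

Comments. This design scores correlated candidates singly and trusts imitations to count the mistakes. Imitations that lose some correlation pick up less neighbouring signal, so bystanders beat them too easily. Windows merely linked to a yield variant could thus be reported as causal.

That is probably why this generator, paired with marginal p-values, can overshoot in simulated human sequence, even for common variants, where sequential regression knockoffs hold the target. In cattle it remains a suspicion, so test generator and score together:

1. Cluster tightly linked variants.
2. Regress each variant sequentially on correlated neighbours outside its cluster and their existing knockoffs, adding permuted residuals to the fit. Make five sets jointly.
3. Simulate hundreds of traits with known causal variants on the cows' genotypes, and run both pipelines.
4. Average the false fraction, counting empty selections as zero, and rerun with a generator that stays within 10%.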